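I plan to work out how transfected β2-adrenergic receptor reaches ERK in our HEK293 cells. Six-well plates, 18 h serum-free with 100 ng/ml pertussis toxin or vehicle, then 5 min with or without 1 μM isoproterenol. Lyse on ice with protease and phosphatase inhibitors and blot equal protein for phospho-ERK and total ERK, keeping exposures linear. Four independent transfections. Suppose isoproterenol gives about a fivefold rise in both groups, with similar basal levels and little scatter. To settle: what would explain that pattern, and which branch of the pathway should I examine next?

During the overnight incubation, a cell takes up pertussis toxin, routes it through the Golgi to the endoplasmic reticulum and releases its catalytic subunit into the cytosol. Over several hours, Gαi becomes ADP-ribosylated and unable to couple to receptors. Meanwhile, serum withdrawal lets ERK activity settle. Isoproterenol then activates Gs within seconds, phospho-ERK approaches its early peak at around five minutes, and cold lysis with inhibitors preserves that state.

Could enough Gi have escaped to carry the whole response? That would require substantial failure of the toxin, whereas 100 ng/ml for 18 hours is normally ample in HEK293 cells. The modification is covalent and does not wear off during a brief transfer or stimulation. An inactive stock remains possible but is unlikely, and loss of a Gi-dependent response, such as ERK activation by low-dose LPA, would confirm activity. Nonspecific suppression fits poorly because both basal and stimulated signals are preserved.

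The cell also feels cooling and fluid movement when the plate is handled, which can disturb ERK within minutes. However, the unstimulated wells experience the same handling, so this cannot reasonably explain a consistent fivefold drug response.

The likeliest explanation is that the receptor reaches ERK at five minutes without needing pertussis-sensitive Gi/o, so a switch from Gs to Gi coupling is not required under these conditions. A contribution at other times or lower agonist doses remains possible. The Gs branch should be examined next, ideally by Gαs depletion or knockout with rescue, followed by PKA inhibition with PKI and a forskolin comparison to test whether cAMP is sufficient. PKI is preferable to H89, which inhibits other kinases and can antagonize β-adrenergic receptors. If the response survives loss of Gαs, β-arrestin becomes the next candidate.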